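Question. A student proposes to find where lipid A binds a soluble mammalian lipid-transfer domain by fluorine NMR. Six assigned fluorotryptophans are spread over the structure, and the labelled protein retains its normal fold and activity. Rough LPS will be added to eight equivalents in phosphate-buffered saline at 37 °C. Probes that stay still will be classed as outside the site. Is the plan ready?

Model answer. Fluorine labels can disturb a protein, but the normal fold and activity answer that objection. The real difficulty lies in interpreting silence when the titrant has low solubility. Whichever nucleus is observed, a fast-exchange shift reflects the fraction of protein bound, and ligand that is out of reach contributes nothing. Rough LPS might leave all six probes still, so that even one inside the site is classed as outside.

E. coli transport proteins can appear inert to rough LPS, including in detergent. Whether this domain does so is unknown, and comparison with smooth LPS is the check.

The student should make smooth LPS the first titrant, because its water-loving O-antigen helps to disperse the lipid A. Begin around 0.1 mg/mL in matched buffer with no detergent. Record each probe's intensity before increasing the dose, since 0.2–0.5 mg/mL erases signals across domains in some proteins, probably through binding to micelles. If the signals remain, proceed to roughly 0.8 mg/mL, a target borrowed from the transport proteins, and look for small shifts without waiting for a plateau.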